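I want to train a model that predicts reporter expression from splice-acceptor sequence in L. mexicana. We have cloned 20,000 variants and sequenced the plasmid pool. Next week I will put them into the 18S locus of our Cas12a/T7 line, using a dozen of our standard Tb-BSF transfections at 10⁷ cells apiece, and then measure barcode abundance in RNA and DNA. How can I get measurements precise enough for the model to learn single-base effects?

Your precision will be limited first by the number of integration events. That dozen should deliver only three or four per variant, so the model would mistake differences between clones for sequence effects.

Aim for, say, 300 per variant, or six million. The largest gain available is replacing Tb-BSF with the Lonza Basic Parasite Nucleofector kit, which is worth roughly 20-fold on top of Cas12a cutting and brings efficiency to about 1%. Six cuvettes of 10⁸ cells should then suffice. Purchase twelve.

For each, suspend the washed cells in 100 µL of kit reagent. Heat-sterilize 10 µg of linear donor with 10 µg of 18S crRNA template in 20 µL of water, add it, and run X-001 once on a Nucleofector 2b, using the kit cuvette. Allow six hours in 20–50 mL before adding the donor's drug, and retain Cas12a selection.

Treat 1% as provisional, since it comes from one group. Verify it by early limiting dilution in a pilot and the final pool. Never passage fewer than six million viable transfectants, and check representation against your plasmid reads before training.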